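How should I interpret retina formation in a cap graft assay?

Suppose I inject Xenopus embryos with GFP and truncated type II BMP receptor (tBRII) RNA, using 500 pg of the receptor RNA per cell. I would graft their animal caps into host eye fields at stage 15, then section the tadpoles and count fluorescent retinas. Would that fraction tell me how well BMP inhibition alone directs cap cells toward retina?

It wouldn't, because tBRII lowers Activin/Nodal signaling in the donor caps along with BMP signaling. Grafted cells carry that history with them.

Set aside some donors at stage 15 and blot for phospho-Smad2 and phospho-Smad1/5/8 next to GFP-only caps. Not every lab gets the same results, so you need your own check. Your interpretation stands if phospho-Smad1/5/8 drops and phospho-Smad2 holds. If both drop, step the RNA down while following both bands, although it is uncertain whether the effects can be separated. Otherwise, label that group dual inhibition, or use 20 µM dorsomorphin after the same check.

Expect retina in half of hosts or fewer with your tBRII dose or that dorsomorphin dose alone. Caps given 20 µM dorsomorphin plus 100 µM SB431542 from stage 9 to 15 form retina in nearly every host. That benefit isn't universal, since dual inhibition represses eye-field genes in at least one adherent human embryonic stem cell line.

For your frog grafts, use a verified selective treatment to test BMP alone, and the drug pair to make retina efficiently.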